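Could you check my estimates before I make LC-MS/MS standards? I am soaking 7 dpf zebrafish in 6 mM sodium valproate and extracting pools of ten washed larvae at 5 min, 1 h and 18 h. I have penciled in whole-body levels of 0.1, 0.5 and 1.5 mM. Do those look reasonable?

Those estimates probably put the highest level at the wrong time and overshoot the overnight value more than tenfold. Valproate enters poorly, and uptake and clearance can change even in a constant bath. Plan for roughly 50, 150 and 50 µM, a 1 : 3 : 1 pattern at 1–3% of your bath.

Make larval-matrix standards covering 6–600 µM in tissue, and include a dip-and-wash control. Findings vary between labs, so verify the shape with added 30 min, 3 h and 8 h samples. Fit a plateau only if you see one.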